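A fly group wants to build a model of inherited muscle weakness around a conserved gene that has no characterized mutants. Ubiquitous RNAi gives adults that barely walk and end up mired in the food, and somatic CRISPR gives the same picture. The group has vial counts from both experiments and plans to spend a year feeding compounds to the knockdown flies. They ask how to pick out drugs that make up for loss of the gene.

**What must be settled before screening?**

The group must establish that losing the gene causes the weakness. Many unrelated insults immobilize flies, so a hairpin and a guide set can produce matching artifacts. A drug might then score as a hit merely by weakening RNAi or easing its toxicity.

**Which experiment settles it?**

Make two independent germline alleles, and confirm by sequencing that each removes essential coding sequence and shifts the frame. Score trans-heterozygotes beside controls at the knockdown temperature, inverting vials before eclosion so that immobile adults can be counted. If the nulls are weak too, ideally with rescue by a transgene, screen using them.

**If the nulls walk normally, can the knockdown still serve as the model?**

That depends on what the hairpin does in a null. Count mobile knockdown adults and their siblings in null and wild-type backgrounds, and compare them by an odds ratio with its confidence interval. Genetic compensation predicts that nulls are protected. Weakness that persists without a functional target is an artifact, and the screen should be dropped. The guides need their own test.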